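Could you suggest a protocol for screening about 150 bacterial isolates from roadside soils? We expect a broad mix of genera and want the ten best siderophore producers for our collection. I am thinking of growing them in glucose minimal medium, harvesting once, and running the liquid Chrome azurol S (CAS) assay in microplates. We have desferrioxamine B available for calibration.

Screen every isolate on glucose and succinate in parallel, starting from full phosphate, and rank it by its best titer. Carbon source can change output fivefold, and neither substrate suits every strain, so glucose alone could make some of your best isolates look negative.

1. Prepare M9-type medium with about 70 mM phosphate and no added iron. Make one batch with 20 mM glucose and another with 30 mM succinate, which supplies equal carbon. Add a batch with 5 mM benzoate if capacity allows.

2. Wash each preculture three times in saline before transferring it.

3. Because your screen is large, begin with a few strains side by side in duplicate, on glucose and succinate at both full and one-tenth phosphate. Record biomass, pH and titer at equal assay dilution. Reducing phosphate limits CAS interference, but it can cost Rhodococcus erythropolis B7g up to two-thirds of its yield, a rough figure that may partly reflect dilution and run differences. Keep full phosphate if it gives your strains more, and otherwise use the lower level.

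4. Grow the whole collection and sample on days 3, 5 and 9. A single harvest can miss a late start or an early peak.

5. Dilute full-phosphate supernatants and their medium blanks fivefold in water. Verify that diluted medium and water read alike with CAS reagent, and make your desferrioxamine B standards in equally diluted medium. Producers too weak to detect after dilution are better served by low phosphate.

6. Add reagent, wait for a stable signal, and measure at 630 nm. Calculate (blank − sample)/blank, convert within the linear part of the curve, and multiply by the dilution factor.

7. Sort isolates by their highest value, treating near matches as ties. Give apparent negatives another substrate and CAS agar before discarding them.

Take the top ten forward on their best substrates, and try 0.2–1% iron-free casamino acids with them, since 1% can lift an actinobacterium's titer three- to fourfold.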